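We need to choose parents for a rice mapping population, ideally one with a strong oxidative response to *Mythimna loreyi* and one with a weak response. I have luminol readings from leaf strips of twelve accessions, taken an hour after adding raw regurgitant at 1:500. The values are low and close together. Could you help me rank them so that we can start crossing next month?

Remeasure before choosing parents. Raw regurgitant inhibits luminol emission at that dilution, so your strongest responder could look inactive. A weaker dose would also elicit less, and heat probably will not remove the inhibitor.

Dialyze one pooled batch through a 3.5 kDa membrane and give every accession the retained fraction at 1:100. Record H2O2 at the start and around hours one, three and five. Rank accessions by their rise above baseline relative to their own water controls, then cross reproducible extremes. The trait you map will be responsiveness to the high-molecular-weight fraction.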